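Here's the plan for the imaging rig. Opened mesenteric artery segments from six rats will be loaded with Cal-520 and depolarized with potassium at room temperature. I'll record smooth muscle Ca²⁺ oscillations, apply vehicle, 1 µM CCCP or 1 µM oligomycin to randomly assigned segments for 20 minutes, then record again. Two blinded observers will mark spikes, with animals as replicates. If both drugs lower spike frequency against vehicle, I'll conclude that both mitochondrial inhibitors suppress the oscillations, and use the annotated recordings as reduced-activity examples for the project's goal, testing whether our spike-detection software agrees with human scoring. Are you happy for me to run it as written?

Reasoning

What would I normally expect? Potassium opens voltage-gated calcium channels, and mitochondria help shape the resulting signals. Both drugs could plausibly reduce spiking.

Could the reverse happen? CCCP collapses the mitochondrial potential, while oligomycin largely preserves it. Smooth muscle also makes plenty of ATP by glycolysis. So oligomycin might do little, and CCCP might briefly raise cytosolic calcium. Would that mislead you? I don't think so. Your conclusion applies only if both drugs lower frequency against vehicle. It also names no mechanism, so it doesn't require separating ATP loss from altered calcium uptake.

Could spikes fade without any drug effect? Bleaching, dye leakage and rundown could all do that over 20 minutes. But the vehicle segments share those problems, and assignment is random. Room temperature slows the kinetics in every group. What about movement? Depolarized muscle contracts, but that also applies across groups, and observers can see gross motion in the recordings. Could the endothelium mediate a drug effect? Perhaps, although raised potassium blunts its hyperpolarizing influence. The statement that the drugs suppress oscillations would still hold.

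What if CCCP replaces spikes with a high, steady signal? That would matter if you claimed that calcium had fallen. You are counting spikes, and a plateau still has fewer of them.

Does any of this threaten the real goal? I can't see how. The software and the blinded observers will score the same recordings. Their agreement doesn't depend on why activity fell. The baseline and vehicle recordings supply active examples, and two observers show how well humans agree with each other. Six rats could miss a small drug effect, but animals are the right replicates, and the annotations would remain useful.

Yes, I'm happy with it, and fairly confident. Run it as written.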